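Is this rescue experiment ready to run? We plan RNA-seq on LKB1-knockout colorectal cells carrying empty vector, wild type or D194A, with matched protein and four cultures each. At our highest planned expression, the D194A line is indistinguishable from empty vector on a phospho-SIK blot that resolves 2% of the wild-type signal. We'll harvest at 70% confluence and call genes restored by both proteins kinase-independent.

Best answer. You are using a single substitution as your zero, and such changes sometimes only weaken an enzyme. If a response needs very little activity, it then returns and is wrongly credited to scaffolding. That is probably why LKB1 K78I, with a reported 10% activity, restores nearly normal transcription and anti-PD-1 sensitivity despite failing to slow tumors.

For that to happen, the mutant must have appreciable activity left. Yours matches having no LKB1 at all, in your own cells, at your top expression level, in an assay sensitive to a few percent.

So yes, run it as written. For genes that wild type clearly changes, calculate (mutant − empty vector)/(wild type − empty vector) from log expression. Values near one support kinase independence, as you propose.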